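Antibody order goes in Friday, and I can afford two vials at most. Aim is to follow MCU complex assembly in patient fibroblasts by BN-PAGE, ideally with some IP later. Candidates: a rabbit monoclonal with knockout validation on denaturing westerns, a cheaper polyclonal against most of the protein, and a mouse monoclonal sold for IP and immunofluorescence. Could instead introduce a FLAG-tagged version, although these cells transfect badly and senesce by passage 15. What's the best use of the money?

I'd buy the knockout-validated rabbit monoclonal and the mouse monoclonal, and skip FLAG for now. The rabbit gives you a trustworthy identification of MCU. The mouse is your best prospect for recognising folded protein, and capturing with mouse and detecting with rabbit reduces IgG background. Neither is proven on BN-PAGE, so before Friday check for published native blots, confirm human reactivity and ask about trial sizes. If IP is a long way off, buy just the rabbit and hold the remaining money until you've tested it.

When they arrive, I'd work in this order:

1. Optimise in HEK293 or HeLa cells, with an MCU knockout or siRNA control. This spares your fibroblasts, and specificity on an SDS blot doesn't guarantee specificity on a native one.
2. Solubilise crude mitochondria with digitonin, starting around 4 to 6 g per gram of protein, and load 20 to 30 µg on a 3 to 12% gel. Try both antibodies, looking for complexes from roughly 400 kDa upwards that disappear with MCU depletion.
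3. If neither works, treat the membrane with SDS and reducing agent to expose buried epitopes. Failing that, run a second SDS dimension, where the rabbit antibody is already validated.
4. Compare patient and control cells at matched passages, with complex II as a loading control and an SDS blot for total MCU. That separates poor assembly from low abundance.

The polyclonal is the better second vial if the mouse has no convincing IP data on endogenous human MCU. Its multiple epitopes improve the odds of native detection, though cross-reactivity and lot variation are greater risks.

FLAG would cost you passages, and overexpression can distort the very assembly you want to measure. Keep it as a fallback if endogenous IP fails, using low-level lentiviral expression to get around the poor transfection. While you wait for the order, freeze plenty of early-passage vials.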